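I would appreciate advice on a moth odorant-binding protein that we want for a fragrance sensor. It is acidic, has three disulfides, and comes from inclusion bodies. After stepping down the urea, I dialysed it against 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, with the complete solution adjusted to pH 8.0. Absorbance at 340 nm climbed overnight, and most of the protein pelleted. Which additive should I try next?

Readings like yours arise when partly folded chains stick together as urea leaves, forming particles that scatter light. Arginine base can oppose this partly by making dilute phosphate alkaline, around pH 10–10.5. Your adjustment cancelled that contribution, so replacing the additive would be premature.

1. Make pH 8.0 phosphate with salt, then dissolve 8.71 g of arginine base per litre. Measure the chilled solution without correcting it.
2. Reserve one share as it stands, and acidify two others to pH 9 and 8. If material permits, include arginine-free carbonate matching the highest pH.
3. Lower the urea as before, using fresh solutions and reaching no more than 0.5 mg/mL protein. Give each small sample its own cold bath for 16 hours, followed by 6–12 hours in replacement buffer.
4. Repeat your scattering measurement, run a non-reducing gel, and measure odorant binding at a shared pH. Select the bath yielding the most functional protein.

This effect rests on qualitative evidence from an unrelated enzyme. Because lengthy alkaline exposure damages proteins, promptly test an aliquot in sensor buffer.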